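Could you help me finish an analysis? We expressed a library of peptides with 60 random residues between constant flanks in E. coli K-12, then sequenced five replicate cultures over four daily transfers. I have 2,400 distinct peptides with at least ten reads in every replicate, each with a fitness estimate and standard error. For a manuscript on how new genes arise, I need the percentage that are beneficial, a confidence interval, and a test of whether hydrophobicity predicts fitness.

Your 2,400 peptides are distinct, but you have not yet shown that they arose independently. Library construction and mutation during growth can create near copies that clear ten reads in every culture. One family can supply a fifth of the rows, pulling the rate toward its own outcome, narrowing the interval and steering the regression. There is little evidence on how typical that is, so check your library as follows.

1. Count mismatched residues for every pair, including the flanks. Use edit distance where lengths differ.

2. Plot those distances. Unrelated pairs should center on L(1 − Σp²), where L is the random length and p denotes the residue frequencies. That is about 56 for you, so close matches will not be coincidences.

3. Run single-linkage clustering at a series of cutoffs, and pick one on the plateau where membership is constant. If there is no plateau, examine alignments and report results at several cutoffs. If every peptide stands alone, counting sequences is fine.

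4. List the family sizes, and see how many apparent hits fall in the biggest families.

5. Give each peptide the weight w = 1/SE², and let the highest-weight member represent its family. Picking the fittest would reward lucky noise. Divide significantly rising representatives by total families, calculate a binomial interval from those counts, and report both sequence and family totals.

6. Regress fitness on hydrophobicity with family as a random effect. For an interpretable R², reduce each family to its weighted means, Σwx/Σw, and fit with weights Σw. Having many singletons shrinks mixed-model residuals, so confirm your conclusion using only the representatives.

Finally, write "rising" instead of "beneficial," because even a harmless peptide can beat the population mean. Your percentage also applies only to detectable families. The read filter probably favors less harmful peptides, even starting counts can reflect earlier selection, and clustering repairs neither problem.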